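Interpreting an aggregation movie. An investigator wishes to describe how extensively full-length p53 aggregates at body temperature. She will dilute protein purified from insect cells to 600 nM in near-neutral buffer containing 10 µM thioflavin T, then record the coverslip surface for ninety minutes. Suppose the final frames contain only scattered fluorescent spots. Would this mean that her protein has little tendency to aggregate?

The telling detail is that 10 µM ThT is present for the whole ninety minutes. With dilute, insect-derived full-length p53, that dose reduces the aggregation detected. Spots clearly above a dye-only blank would establish that some aggregates form, but their scarcity would not establish a weak tendency to aggregate. The dye could be restraining assembly, or it could be making aggregates harder to see.

To learn what the sparse frames mean, she can incubate three reactions with equal solvent and 0, 1 or 10 µM ThT. After recording the two dyed endpoints, she washes all three surfaces in the same manner, applies 1 µM ThT and images without delay. The reaction grown without dye serves as the standard, provided its aggregates are distinctly visible. A persistent deficit in the 10 µM sample indicates inhibition. An initial deficit relative to 1 µM, followed by agreement with the standard, indicates a detection artifact.

For her original purpose, 1 µM ThT resolves individual aggregates while leaving their formation essentially unchanged. She should record the movie at that concentration.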